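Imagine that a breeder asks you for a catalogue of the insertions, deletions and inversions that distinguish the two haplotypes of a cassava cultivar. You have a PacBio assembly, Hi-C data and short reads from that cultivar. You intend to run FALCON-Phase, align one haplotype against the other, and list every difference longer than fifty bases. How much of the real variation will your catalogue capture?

A rushed catalogue could miss variants whose sequence was thrown away before calling. Default placement cuts off unaligned ends, which may hold structural differences. The loss can reach tens of megabases, though only one cassava assembly stands behind that figure. So compare primary plus haplotig length and heterozygous k-mers in Merqury across phasing, using unzip-style output and setting unplaced haplotigs aside. If unique sequence survives, proceed. If it vanishes with the ends, alter coords2hp.py to retain complete haplotigs and verify recovery. Because the rescued ends' location and phase remain unproven, catalogue them only with support such as spanning reads.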